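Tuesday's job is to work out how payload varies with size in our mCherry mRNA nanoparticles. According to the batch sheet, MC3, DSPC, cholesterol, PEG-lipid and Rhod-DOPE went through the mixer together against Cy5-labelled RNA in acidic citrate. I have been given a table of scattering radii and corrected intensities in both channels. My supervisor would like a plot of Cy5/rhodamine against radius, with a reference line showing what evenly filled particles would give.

My instinct is to draw a line proportional to radius, for volume over area. But this dye is anionic and met MC3 while that lipid was cationic, so it probably ended up inside with the RNA. Both signals should then follow volume, making my reference line horizontal. A rising line would make the big particles look underfilled.

Support for this is narrow, so I will measure b, the slope of log rhodamine against log radius, and draw the reference as r^(3−b). I expect b near 3. The rising line would suit a labelled PEG-lipid.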